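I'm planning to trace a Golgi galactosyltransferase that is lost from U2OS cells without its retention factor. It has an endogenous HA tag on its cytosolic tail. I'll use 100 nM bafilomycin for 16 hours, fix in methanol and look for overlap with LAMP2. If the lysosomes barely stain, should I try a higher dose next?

Your drug can act on two steps with opposite effects on the signal, and such effects can cancel at any dose. Enzymologists see this with valinomycin, which should speed a charge-moving enzyme by removing the voltage against it, but can inhibit the enzyme too and leave the rate unchanged.

Bafilomycin protects whatever reaches lysosomes, but also raises Golgi pH. Over 16 hours it can keep the rescued protein in the Golgi, apparently by cutting off export, so you could reject a real lysosomal route.

Drop the drug and blot isolated lysosomes from parental and knockout cells for HA. Expose long and keep the low-molecular-weight region, where membrane stubs may reveal what staining didn't. Run each line untreated and after 24 hours of E64d, leupeptin and pepstatin A, normalising to LAMP2. Include both, because ongoing digestion can push the knockout's lysosomal signal even below the parent's.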